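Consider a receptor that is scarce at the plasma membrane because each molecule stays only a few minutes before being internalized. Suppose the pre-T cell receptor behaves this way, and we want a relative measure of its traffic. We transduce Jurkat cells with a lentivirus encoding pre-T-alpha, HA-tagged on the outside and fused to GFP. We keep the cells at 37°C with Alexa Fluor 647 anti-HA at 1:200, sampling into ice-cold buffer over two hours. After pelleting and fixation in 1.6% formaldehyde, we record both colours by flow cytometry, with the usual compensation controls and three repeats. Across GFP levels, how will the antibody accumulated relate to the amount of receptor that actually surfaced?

I'll follow the receptor from synthesis onward. Some pre-T-alpha will remain in the endoplasmic reticulum or be degraded without surfacing, especially as it competes with Jurkat's own TCR-alpha for TCR-beta. That pool contributes GFP but never meets antibody, while GFP reaching lysosomes is quenched. GFP therefore need not track delivery, but this doesn't break the link between delivery and antibody uptake.

At the surface, a receptor either binds antibody or leaves unlabelled. If 1:200 gives roughly 10 nM, binding takes minutes or longer, so I expect many molecules to escape. However, the captured fraction should be similar across GFP levels while antibody is in excess and residence time is similar. Even a million cells per millilitre, each taking up 100,000 antibodies, would consume only about 0.2 nM.

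Could antibody enter without receptor? At that concentration, drinking a few tens of femtolitres brings in roughly a few hundred molecules. That, plus sticking and free antibody left around the pellet, matters for the dimmest cells but should be largely independent of GFP. The GFP-negative cells in the same tube give me the background to subtract.

Once inside, label can recycle or reach lysosomes. Recycled antibody still counts while bound, and Alexa Fluor 647 tolerates acid and largely stays fluorescent after the antibody is digested. Slow loss of fragments could bend the late time course, but should affect GFP bins similarly. Chilling stops traffic, fixation retains the label, and the cytometer counts both surface and internal dye.

I therefore expect background-subtracted antibody to be approximately proportional to the amount of receptor that surfaced, rising with time and well exceeding a surface snapshot. It is a valid relative measure, though an undercount in absolute terms. I would compare early slopes across GFP bins, reading any flattening at high GFP as most likely limited assembly and export.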